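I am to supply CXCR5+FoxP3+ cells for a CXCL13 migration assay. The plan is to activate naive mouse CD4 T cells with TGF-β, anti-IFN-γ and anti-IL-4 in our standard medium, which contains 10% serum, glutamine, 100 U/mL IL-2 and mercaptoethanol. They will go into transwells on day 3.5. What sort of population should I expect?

I need two features together, and am supplementing a signal that favours just one. Where cells already make enough of a signal to sustain both, more can tip them into a single identity.

That signal is the IL-2 in our medium, which suppresses CXCR5. I should expect mainly ordinary Tregs, and their weak response to CXCL13 could be mistaken for an assay failure.

Correcting with anti-IL-2 or IL-6 plus IL-21 would cost me FoxP3. Tregs from immunised mice tolerate that cytokine pair, but culture-induced ones don't. So I will make up medium without IL-2 and let the cells supply their own. I will seed 4×10⁴ per 200 µL, adding only TGF-β (initially 5 ng/mL) and the two antibodies (10 µg/mL each) at activation. That single culture should give roughly 40% or more double-positives by day 3.5.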